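Rules of thumb absorb the properties of the cases that produced them, and then attribute those properties to newcomers.

In pollutant analysis, copper powder removes sulfur but also breaks down some pesticides. Extending that warning to coarse, acid-activated, rinsed granules exaggerates the damage, probably because granules offer much less surface for reaction.

In modelling brain vascular malformations, researchers give newborn mice a vector carrying a mutant gene. A dose that looks tiny by gene-delivery standards causes dozens of lesions. Those standards aim at widespread delivery, while a lesion needs only a rare event, possibly in especially susceptible vessels.

**Exercise**

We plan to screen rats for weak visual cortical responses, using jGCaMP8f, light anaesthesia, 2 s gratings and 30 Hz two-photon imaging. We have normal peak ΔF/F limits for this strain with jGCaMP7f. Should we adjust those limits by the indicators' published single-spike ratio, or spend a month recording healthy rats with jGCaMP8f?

**Solution**

The first option applies figures from one kind of case to another, and so assumes that the old proportions survive. Single spikes correspond to the powder or the ordinary dose, and sustained responses are the newcomer. Because jGCaMP8f wins on single spikes, the adjustment would raise the limits, and might condemn healthy rats.

In anaesthetized mouse V1 at these settings, jGCaMP8f actually gives about 0.4 times the jGCaMP7f peak. The ratios for jGCaMP8m and jGCaMP8s are about 0.85 and 1.9, although all three have larger single-spike responses. Brief peaks fall between frames, and fast decay probably reduces accumulation. A similar shortfall in rats is a suspicion that needs measuring, so spend the month. Record healthy jGCaMP8f rats with the screen's exact stimulus, frame rate and analysis, calculate one score per animal, and set limits from those scores.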